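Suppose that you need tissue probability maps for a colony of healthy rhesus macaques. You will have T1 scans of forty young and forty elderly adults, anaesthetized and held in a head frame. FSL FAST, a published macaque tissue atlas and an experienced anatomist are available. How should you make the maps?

Motion should be slight, given the anaesthesia and frame. The harder choice is whether to feed every fit the same borrowed description, because whatever that description gets wrong can be displaced into the results. In NMR of fats, prescribing one signal shape per crystal class yields crystals that aren't there, probably because one term collects another's misfit.

An atlas could likewise shift tissue boundaries in every monkey, leaving your colony maps partly a copy of it. Human MNI priors can bias FAST even when they only initialize it, and some bias survives averaging. In macaques this is a suspicion, with no known direction.

Begin, therefore, with prior-free segmentations, and inspect them for shared errors. Average them on a template for each age group, then resegment with those priors active in both initialization and final classification (`-A`, `-a`, `-P`). Have the anatomist label held-out scans, and compare overlap against atlas-seeded and prior-free runs.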